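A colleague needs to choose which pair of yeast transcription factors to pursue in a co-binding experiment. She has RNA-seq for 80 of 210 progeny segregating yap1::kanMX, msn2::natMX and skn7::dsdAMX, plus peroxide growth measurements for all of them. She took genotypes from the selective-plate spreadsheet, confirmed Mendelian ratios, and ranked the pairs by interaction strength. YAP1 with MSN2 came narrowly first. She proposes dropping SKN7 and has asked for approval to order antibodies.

Approving this ranking could eliminate SKN7 merely because its genotypes are less accurate. D-serine calls can be wrong considerably more often than antibiotic calls, and errors in opposite directions leave Mendelian ratios intact. For balanced alleles, random symmetric misclassification at rate e scales interactions by roughly 1 − 2e. If e were 0.15, both SKN7 pairs would lose about 30% of their strength while the winner lost nothing.

Hold the order. She should first inspect reads within the deleted SKN7 region, expecting only background in deletants and expression in the others. That gives a local error estimate, which matters because the general evidence is sparse. The same reads can check both antibiotic loci.

Correcting those 80 leaves 130 unverified, so she should then PCR-type SKN7 throughout the phenotyped collection. A flanking primer plus cassette and native-gene primers should give allele-specific sizes, with parents and a no-template tube as controls. She should repeat blanks, check purity and ploidy for double bands, and settle discrepancies from single colonies. She can then rerank using verified genotypes, omitting unresolved ones, and choose the antibodies.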